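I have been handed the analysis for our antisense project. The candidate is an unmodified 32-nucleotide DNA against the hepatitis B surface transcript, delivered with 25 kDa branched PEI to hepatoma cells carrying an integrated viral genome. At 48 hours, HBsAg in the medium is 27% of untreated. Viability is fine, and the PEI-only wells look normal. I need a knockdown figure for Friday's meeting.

I could write 73%, but what would an irrelevant 32-mer have done? Short DNA packed in branched PEI can roughly halve secreted HBsAg while leaving viability and HBeAg alone. That takes both components together, so my PEI-only wells cannot reveal it. Naked oligo and PEI with plasmid would miss it too.

So I need another plate, with a non-targeting 32-mer matched for strandedness, backbone, dose and PEI-to-DNA mass ratio. I will titrate both complexes, remembering that less DNA may not mean less background.

Then I will take 1 − T/C, with T the candidate's signal and C the control's. If C were 45% of untreated, my 27% would mean only 40% specific knockdown. That assumes the effects multiply, so I will show both values as well. I cannot borrow C, since the evidence comes mostly from one cell line.

I also want the transcript to fall against that control, and the knockdown to survive a change of carrier, with uptake confirmed by fluorescent oligo. On Friday I will say that specific knockdown is still undetermined.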